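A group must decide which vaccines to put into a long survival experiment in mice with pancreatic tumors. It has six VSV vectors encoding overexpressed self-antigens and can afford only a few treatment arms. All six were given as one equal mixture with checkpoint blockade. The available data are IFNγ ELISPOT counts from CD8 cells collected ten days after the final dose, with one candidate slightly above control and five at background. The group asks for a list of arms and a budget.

An ELISPOT count reflects how many responsive cells exist on the day of harvest, and different T cell populations reach detectable numbers at different times. The choice of arms follows from this.

For N plated CD8 cells on day t, write approximately:

stimulated spots = unstimulated spots + N × [b(t) + a(d, t)].

Here b is the frequency of target-reactive cells present without vaccination against the candidate, and a is the frequency added by its vector at dose d. Rearranging gives:

net spots per million = (stimulated − unstimulated spots) × 10^6 / N.

**Time matters most.** Discarding five candidates assumes that a only falls after day 10, as antiviral responses do. For a self-antigen it can rise from undetectable to positive. Before budgeting, therefore, run a deciding cohort at about day 30, keeping day 10 for kinetics.

**Dose also affects a.** A sixth of the dose may delay detection further. Compare candidates at equal d, and retest pooled negatives separately at full dose.

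**Isolating a requires b.** Estimate it at each harvest with irrelevant-antigen vector matched for total dose and blockade. Include blockade alone as well, since blockade can raise b and vector can lower it.

**Spots must be attributable and countable.** Test purified CD8 cells on pancreatic tumor, unrelated tumor, candidate peptides and vector peptide, confirming that any increase belongs to the encoded antigen. Hold N constant across dates, adding a smaller N late.

**Only living mice contribute.** Survivors tend to respond more strongly, so preassign harvests, record deaths, and use survival curves to start treatment early enough for controls.

Give arms to candidates that exceed their time-matched vector controls, and resample borderline risers later. The survival experiment must then establish benefit, which spots cannot guarantee. The delayed rise is sparsely documented, and two dates define neither a peak nor a multiplier, so late counts must be measured rather than projected.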